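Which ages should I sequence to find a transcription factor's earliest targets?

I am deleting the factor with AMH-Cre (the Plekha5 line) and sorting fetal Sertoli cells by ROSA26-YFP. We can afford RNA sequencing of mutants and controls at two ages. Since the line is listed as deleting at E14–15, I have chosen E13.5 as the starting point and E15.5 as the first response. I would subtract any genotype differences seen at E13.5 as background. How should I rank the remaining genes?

Settle the timing before ranking anything, because that subtraction could discard your best candidates. The listed date means "deleted by then." This line can switch on the reporter in virtually all Sertoli cells by E12.5, and a target protein can vanish by E13.5, with downstream genes falling over the next day or so. Your background sample may contain the first response, while E15.5 may reflect secondary changes and cell loss.

Run a staining pilot from E11.5 through E14.5, sexing the youngest embryos by PCR. In each embryo, measure what proportion of Sertoli cells have YFP, using GATA4 and position, and what proportion of labeled cells lack your factor. Confirm excision in sorted cells. You need the sample before E12.5 to bracket onset, and it may itself be labeled.

Then sequence the last stage with normal protein levels and the first with clear loss, using age-matched Cre-positive reporter controls with wild-type alleles. Rank genes by the genotype difference emerging between those stages. Experience varies among labs, and protein stability matters, so trust your pilot over my dates.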